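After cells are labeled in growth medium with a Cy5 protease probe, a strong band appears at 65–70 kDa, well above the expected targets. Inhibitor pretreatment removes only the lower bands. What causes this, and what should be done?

The band is most likely bovine serum albumin from the medium. It runs at about 66 kDa and binds hydrophobic dyes. Although its free cysteine can react with electrophiles, some Cy5 cathepsin probes label it even without a reactive warhead, and the signal survives SDS-PAGE. Medium with 10% serum contains roughly 2 to 3 mg/ml, so even slight carryover gives a strong band. This labeling needs no protease active site, which explains why the inhibitor removes only your real targets.

The quickest check is to incubate probe in complete medium without cells and run about 1 µl beside your lysate. Include lysate from unlabeled cells to exclude background fluorescence. A matching band in the medium lane points strongly to albumin. If you have an inactive analog of your probe, such as the amide, label cells with that too. It may well give the upper band, but should not label your real targets.

For the next experiment, I would make these changes:

1. Rinse the cells twice with warm PBS and label in serum-free medium without added BSA. Keep this to one or two hours, since longer starvation can alter lysosomal activity.
2. Try your current probe concentration alongside half and a quarter of it, because more probe will be available without albumin. Keep the inhibitor present in its control wells throughout labeling.
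3. Wash three times with cold PBS before lysis. Scraping and pelleting the cells, then lysing in a fresh tube, also leaves behind albumin stuck to the plate.

If the cells need serum, reduce it to 1%, or keep your usual medium and rely on washing. Some signal may remain because cells take up labeled albumin. A quenched probe can give a much weaker albumin band, but check that it still labels your targets.

Should the band stay just as strong without serum, suspect a cellular off-target protein and try less probe for less time. If it also appears without probe, look for spillover from the prestained ladder, whose blue dyes fluoresce in the Cy5 channel, and leave an empty lane beside it.

Your existing gels are probably still usable. Provided the lower bands are well separated and unsaturated, quantify those alone and identify the upper one as inhibitor-insensitive in the figure. Avoid whole-lane or plate reader measurements, which would include it.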